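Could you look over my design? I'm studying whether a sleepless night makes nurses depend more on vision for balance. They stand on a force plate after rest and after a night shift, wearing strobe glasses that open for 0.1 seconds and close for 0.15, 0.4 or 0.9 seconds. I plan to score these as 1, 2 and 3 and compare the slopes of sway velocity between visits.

Replace the scores with three categories. Your settings get slower as they get darker, so a flat slope could conceal strong visual dependence. Closed time divided by cycle time gives 60%, 80% and 90% occlusion, while the reciprocal of cycle time gives 4, 2 and 1 Hz. Healthy single-leg sway on firm ground tends to plateau by about 50%, although that needs checking in tired nurses. Pilot with eyes open and closed, counterbalance settings, compare each against clear vision, and test the visit-by-setting interaction two-sided.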